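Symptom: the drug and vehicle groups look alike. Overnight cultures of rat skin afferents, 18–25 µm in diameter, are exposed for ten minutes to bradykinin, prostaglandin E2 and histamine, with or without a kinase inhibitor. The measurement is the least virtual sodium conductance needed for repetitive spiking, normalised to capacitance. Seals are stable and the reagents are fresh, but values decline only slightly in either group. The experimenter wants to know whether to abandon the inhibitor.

Repeat the experiment in neurons above 30 µm before judging the inhibitor. Small neurons begin near their tipping point, so mediators lower their threshold only slightly and leave a drug little to prevent. In medium–large cells, expect a fall of around half or more. This guidance comes from small samples, so confirm it with vehicle and measure mediator-free drift.

Select cells that fire transiently and convert with added conductance, allowing for some that destabilise first. Hold temperature and channel kinetics constant, and restore −65 mV before each determination. Locate rheobase within 50 pA using two-second steps, and recheck it as conductance rises until it evokes more than three spikes. Do this separately before and during exposure.

Subtract the second threshold from the first and compare these differences between groups, accounting for baseline. Cells firing repetitively in mediators alone count as zero during exposure, so avoid log ratios.

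The weak shift does not mean that small neurons are unaffected by inflammation. If the inhibitor's target occurs only in them, record many more or change the readout.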